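Shining light on certain peptide fibres is meant to polymerise them and so reinforce a gel. Reducing their charge makes them assemble more strongly, yet can weaken the reaction, probably by disturbing the packing it needs.

Nicking DNA on both sides of a yeast gene array is meant to add repeats. Two strong nicks can underperform an unequal pair, possibly because coincident breaks obstruct repair. These cases share a pattern: the most forceful setting lies beyond the most productive one.

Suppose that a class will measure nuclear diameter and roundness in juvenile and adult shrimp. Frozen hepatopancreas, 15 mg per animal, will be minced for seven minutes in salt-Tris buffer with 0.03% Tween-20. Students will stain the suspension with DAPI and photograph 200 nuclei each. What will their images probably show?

The plan applies strong processing with no milder comparison, so it too may sacrifice quality for apparent thoroughness.

| Case | Already sufficient | Extra push | Loss |
|---|---|---|---|
| Peptides | Fibres at neutral pH | Acidification | Polymer |
| Yeast | Unequal nicks | Two strong nicks | Added repeats |
| Shrimp | Thawing and brief disruption | Detergent | Intact nuclei |

The last row has to be learned from the tissue itself. Expect ruptured or blebbing nuclei, with fewer measurable ones than hoped. Students could mistake that damage for natural irregularity or an age difference.

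Frozen shrimp hepatopancreas already releases nuclei when thawed in salt-Tris buffer, and Tween-20 can leave them unusable, probably by attacking their exposed surfaces. Use no detergent. Let the tissue thaw in 1 mL of buffer on ice, mince for one minute and pipette for another. Remove debris with 40 µm and then 20 µm strainers. As the evidence is qualitative, confirm smooth outlines in a trial preparation before the class begins measuring.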